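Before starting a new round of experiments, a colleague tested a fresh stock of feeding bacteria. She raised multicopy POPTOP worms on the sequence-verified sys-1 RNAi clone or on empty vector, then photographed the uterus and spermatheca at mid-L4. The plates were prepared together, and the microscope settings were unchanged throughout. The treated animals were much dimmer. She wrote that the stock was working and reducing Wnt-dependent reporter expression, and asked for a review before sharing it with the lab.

Start by checking what was knocked down, because that decides whether the plain reading is safe. Trouble arises in this tissue when reporter direction is used to assign a role to a gene that might alter nuclear POP-1. The array can rise with nuclear POP-1, and losing the export-promoting activator LIT-1 brightens it two- to threefold.

Her clone targets sys-1. Its product is the β-catenin coactivator that the reporter requires, so its role is already known and its loss should dim the signal. She is asking only whether the reagent works. Her reading is right, and the ordinary analysis will finish the job.

1. Confirm that both groups are at the same stage and that the tissue is present, using transmitted light. Strong sys-1 loss can disrupt gonad development, and missing tissue should be scored separately.
2. Outline the uterus and spermatheca by anatomy, so that faint animals are measured as fairly as bright ones. Check that control images are not saturated.
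3. Subtract local background from each animal's mean intensity.
4. Divide each corrected value by the mean corrected value of the empty-vector animals from that session.
5. Compare the decrease with the spread among controls, since basal fluorescence is low and noisy. Effective sys-1 RNAi should leave roughly a tenth of the signal.
6. Repeat with independently prepared plates. Results with this reporter are mixed across labs, so she should check the size of the drop locally, ideally beside an older stock known to work.

If the decrease repeats and clearly exceeds control variation, she can share the stock with her conclusion unchanged. This claim needs neither POP-1 imaging nor seam cell counts.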